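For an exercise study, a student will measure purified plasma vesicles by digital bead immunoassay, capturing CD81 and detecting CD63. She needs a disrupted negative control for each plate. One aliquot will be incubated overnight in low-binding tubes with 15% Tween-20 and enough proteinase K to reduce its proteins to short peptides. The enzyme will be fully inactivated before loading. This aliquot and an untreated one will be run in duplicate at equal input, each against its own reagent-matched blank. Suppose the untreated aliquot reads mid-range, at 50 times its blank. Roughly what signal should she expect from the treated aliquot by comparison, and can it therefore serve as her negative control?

A bead lights up only if something carries both a recognisable CD81 epitope and a recognisable CD63 epitope through the washes. The question is whether any such object survives the night in your treated tube.

Tween-20 is mild, and vesicles can tolerate a good deal of it, so I would not assume complete dissolution from the detergent alone, even at 15%. Tetraspanins can also stay clustered in membrane fragments. However, the antibodies recognise protein loops on the outside, which proteinase K can reach without opening the vesicle. With digestion to short peptides, as you specify, surviving lipid particles have nothing to be captured or detected by. Even a peptide that retained one epitope could not bridge the two antibodies.

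At loading, active protease could destroy the capture antibody and give a low reading for the wrong reason, but yours is fully inactivated. Carried-over detergent and inactivation reagent could shift the background, which the matched blank accounts for. Loss to the tube walls should be small and would only remove material already meant to give no signal. The washes then discard the peptides and lipid, leaving ordinary nonspecific binding.

The untreated sample, being mid-range, is not saturated, so the comparison is straightforward. If the two blanks are similar, falling from 50 times blank to blank leaves about one fiftieth of the raw reading. Because the epitopes themselves are destroyed, that fall shows dependence on intact protein, without separately testing membrane integrity.

She should expect the treated aliquot to read at about its own blank, roughly 2% of the untreated raw signal and essentially zero after subtraction. I am confident it can serve as her disrupted negative control on each plate, as designed.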